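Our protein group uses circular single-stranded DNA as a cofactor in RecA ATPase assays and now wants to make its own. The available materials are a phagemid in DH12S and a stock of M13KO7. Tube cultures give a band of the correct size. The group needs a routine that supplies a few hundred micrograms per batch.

1. Grow 200 mL in selective 2xYT in a 2 L baffled flask at 37 °C to OD600 0.6. Output depends on how many cells the helper first infects, so starting at 0.05–0.1 sacrifices most of the batch.
2. Add 3–5 pfu per cell, or roughly 3–5 × 10¹¹ pfu. This reaches nearly every cell, so more is wasted.
3. Leave the flask still for 30 minutes and shake it for 90, allowing infection and expression of resistance.
4. Add kanamycin to 75 µg/mL and shake overnight. Do not use this culture to seed larger ones, because the cells may grow yet release no detectable product. Infect additional flasks instead.
5. Confirm production before purifying. Digest particles from 1 mL with SDS and proteinase K, then run a 0.7% agarose gel.
6. Precipitate the cleared supernatant with PEG and salt, lyse with SDS, neutralize, clarify, and remove contaminants by anion exchange.

Not every laboratory sees these density and dilution effects. On your first batch, check both in small side cultures using step 5.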